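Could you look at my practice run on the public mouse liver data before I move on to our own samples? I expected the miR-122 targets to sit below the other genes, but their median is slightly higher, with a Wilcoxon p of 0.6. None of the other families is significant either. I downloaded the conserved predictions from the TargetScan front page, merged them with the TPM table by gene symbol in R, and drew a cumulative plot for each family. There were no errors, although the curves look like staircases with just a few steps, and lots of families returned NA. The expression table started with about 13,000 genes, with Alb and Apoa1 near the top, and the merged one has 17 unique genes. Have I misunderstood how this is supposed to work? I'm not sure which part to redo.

Redo the merge, which should leave thousands of genes. You almost certainly matched human symbols (ALDOA) against mouse ones (Aldoa), since TargetScan's front page is the human site. Only odd names such as C3 and F2 match in both, which explains the staircases and NAs and makes the p values uninformative.

Download the TargetScanMouse predictions, filter to species 10090, and check the symbols with head(). Uppercasing both columns is a quick way to confirm the diagnosis, though it misses some orthologues.

Then keep all 13,000 genes and flag targets with %in%, because merge() drops unmatched genes, including much of your background. Expect roughly 100 to 200 miR-122 targets, including Aldoa. Your expectation is reasonable, but the shift may be modest, so compare against genes with similar 3′ UTR lengths.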